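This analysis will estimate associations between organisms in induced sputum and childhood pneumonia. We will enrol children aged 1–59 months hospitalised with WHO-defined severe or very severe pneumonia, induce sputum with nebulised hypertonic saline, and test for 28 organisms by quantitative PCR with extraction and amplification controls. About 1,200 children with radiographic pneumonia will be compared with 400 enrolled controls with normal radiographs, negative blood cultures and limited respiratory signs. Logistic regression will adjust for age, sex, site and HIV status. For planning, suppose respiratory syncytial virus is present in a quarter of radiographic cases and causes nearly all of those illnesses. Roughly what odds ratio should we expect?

Let's start with the arithmetic. With RSV in a quarter of cases, our case odds are one to three. If 3% of controls were positive, as might be true of healthy children, we would get an odds ratio of about 11. Everything therefore depends on who our controls are.

We enrolled them from the same children hospitalised with WHO-defined severe or very severe pneumonia, so they had cough or difficult breathing plus indrawing or a danger sign. RSV bronchiolitis readily produces that picture with no radiographic pneumonia and a negative blood culture. Requiring limited respiratory signs removes some bronchiolitis, but leaves milder RSV illness. If 15% of controls are positive, our odds ratio is 1.9. At 20% it is 1.3, and at 25% it is 1. Even to reach 5, we would need control positivity near 6%, which is implausibly low for this group. Adjusting for age, sex, site and HIV cannot undo the fact that RSV brings both groups into hospital.

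Now let's follow the specimen. Hypertonic saline mobilises secretions throughout the airway, and the sputum and suction catheter pick up pharyngeal material, so an infection confined to the nose or bronchi can read positive just as pneumonia does. Salt, mucus, dilution and losses on tubing could reduce sensitivity, but extraction removes most inhibitors, our controls check amplification, and acute RSV loads are usually high. Those losses should barely move the ratio.

We should plan for an odds ratio near 1, roughly 1 to 2, even though RSV causes nearly all the illness in RSV-positive cases. This comparison measures whether RSV favours an abnormal radiograph among children with respiratory illness. To assess causation, we need community controls matched for age, site and season, with the same nose and throat swabs taken from them and from cases.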